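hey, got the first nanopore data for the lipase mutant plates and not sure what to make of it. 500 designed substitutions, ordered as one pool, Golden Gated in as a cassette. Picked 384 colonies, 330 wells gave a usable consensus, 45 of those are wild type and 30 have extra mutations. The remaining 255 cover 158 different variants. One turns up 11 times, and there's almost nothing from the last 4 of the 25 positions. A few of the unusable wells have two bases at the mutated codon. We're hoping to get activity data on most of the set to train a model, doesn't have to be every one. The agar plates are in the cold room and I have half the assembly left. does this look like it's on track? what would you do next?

Partly. The cloning works, and 255 clean mutants from 384 picks is respectable, but the library is skewed and has a real gap. An even pool would have given about 200 different variants rather than 158. Two more plates would probably bring you to around 250 to 280, with the last four positions still nearly empty.

Here's what I'd do:

1. Check the design at those positions. My best guess is that an amplification primer overlaps them and rewrites the mutations to wild type. They make up 16% of your designs and about 14% of your readable wells are wild type, which fits suspiciously well. If so, reamplify the original pool with a primer outside the mutated region. Also check that they were in the order, clear the Golden Gate overhang and aren't trimmed off in the analysis.

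2. If that all looks fine, sequence amplicons from the insert, the assembly and a few thousand colonies scraped from spare plates, ideally by Illumina. A gap already in the insert points to synthesis or PCR, while one appearing later points to assembly, transformation or growth. Cloning can skew even a balanced insert, so use the scraped colonies to forecast further picking. Wild type appearing only after assembly suggests parent carryover, which a dropout vector fixes.

3. Make the missing 80 or so as a separate small pool, or with one degenerate primer per position. Retransforming the leftover assembly is unlikely to recover them, so keep it as a backup.

4. Meanwhile, pick two more plates from the cold room, within a couple of weeks, if you have enough colonies. Once a plate adds fewer than about 40 new variants, reorder everything still missing as one pool and amplify it for only 10 to 12 cycles. Aim for far more transformants than you'll pick and plate after a short recovery, since sibling cells add no diversity. That's your likeliest route to 400 or more.

5. Restreak mixed wells only if they hold something new. They're probably double picks or cells carrying two plasmids.

Start assaying the 158 now, with wild type and empty vector on every plate. The duplicates will tell you your assay noise, and for the model, covering every position matters more than having every substitution.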